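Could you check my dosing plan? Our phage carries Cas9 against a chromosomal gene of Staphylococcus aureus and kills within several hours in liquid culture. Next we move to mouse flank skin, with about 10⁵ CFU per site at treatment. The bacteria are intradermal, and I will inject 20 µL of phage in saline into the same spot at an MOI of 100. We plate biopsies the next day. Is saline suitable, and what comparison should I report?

Killing by delivered Cas9 takes hours and probably requires bacteria that stay hydrated enough to express it. That calls for hydrogel on the intact skin surface, where a small liquid dose dries in about 15 minutes. Your bacteria sit inside moist dermis, so go ahead with saline. You need 10⁷ particles per site, which is 20 µL at 5 × 10⁸ per mL. Inject controls identically with non-targeting phage, and report their mean log₁₀ CFU minus that of the targeting group.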